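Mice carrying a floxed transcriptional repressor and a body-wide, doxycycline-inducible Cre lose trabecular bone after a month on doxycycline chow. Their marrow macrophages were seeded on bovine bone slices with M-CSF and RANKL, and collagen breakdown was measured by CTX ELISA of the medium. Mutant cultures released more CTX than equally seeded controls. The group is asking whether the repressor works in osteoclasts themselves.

Consider what determines a well's CTX. Write its expected value as B + G + H + D, where B is baseline release, G is the effect of lacking the gene, H is the imprint of the donor's body, and D is the effect of any inducer in the dish.

The existing comparison gives G plus the difference in H. A month among mutant stroma and altered hormones could prime precursors or enrich responsive ones. Equal seeding removes neither change, and more mice only estimate the same sum more precisely. G could be zero despite a large, repeatable gap, so these slices should not be offered as support for an intrinsic role.

Isolating G requires cells that share H, which means deleting after harvest.

1. Grow macrophages from inducible mice and Cre-negative littermates that have never had doxycycline.
2. Divide each preparation between doxycycline and vehicle before RANKL, titrating for efficient deletion and good viability.
3. Verify loss of the repressor by genomic qPCR or immunoblot, since a reporter can exaggerate deletion.
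4. Seed slices with M-CSF alone, or with added submaximal or full RANKL. The lower dose leaves room for an increase. Measure CTX, secreted TRAP and TRAP-positive multinucleated cells.
5. Subtract vehicle from treated values for each donor. B and H cancel, leaving G + D in Cre-positive cells and D in Cre-negative cells. The difference between these is G.
6. Set the confidence interval for G beside the original gap.

A similar effect supports action within the lineage. A narrow interval near zero after efficient deletion points to other cells, which lineage-restricted Cre lines can locate. That result still leaves open roles in earlier progenitors or roles needing signals absent from culture. For now, report only that marrow from mutant animals yields cultures that resorb more.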